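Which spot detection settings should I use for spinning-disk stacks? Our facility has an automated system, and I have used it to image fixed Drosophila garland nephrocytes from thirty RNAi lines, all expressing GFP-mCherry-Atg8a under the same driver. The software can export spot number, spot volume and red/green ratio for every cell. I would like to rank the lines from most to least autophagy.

Garland nephrocytes apparently degrade this reporter too quickly to give large, countable autophagosomes or trustworthy mCherry, whatever the microscope. Spot detection could reverse your ranking, so switch it off.

Outline whole cells in a consistent plane, measure mean background-subtracted GFP, and average per larva. Divide by the mean of neutral control larvae imaged identically. The dimmest lines are your candidates for the most autophagy.

This has not worked equally well in every lab. Before ranking anything, confirm on your system that Tor knockdown lowers GFP and Atg5 knockdown raises it.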